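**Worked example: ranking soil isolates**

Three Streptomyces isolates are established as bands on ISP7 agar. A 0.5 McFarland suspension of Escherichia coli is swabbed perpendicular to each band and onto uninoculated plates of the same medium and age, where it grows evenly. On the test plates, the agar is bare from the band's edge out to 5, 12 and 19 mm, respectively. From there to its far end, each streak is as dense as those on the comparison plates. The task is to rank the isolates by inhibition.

The ordinary gap measurement is the right score for these plates. Place a ruler along the indicator streak, set its zero at the edge of the Streptomyces band, and read the distance at which growth begins. The isolate giving 19 mm ranks first, followed by those giving 12 and 5 mm.

This score becomes misleading when an indicator grows near the producer but thins or disappears farther along, as Klebsiella pneumoniae can against Streptomyces on ISP7. The first gap then omits some or all of the inhibition, and each affected stretch has to be measured separately. In the present example, however, every streak has one clear zone starting at the band, followed by growth that matches the control to the end. The gap therefore contains all the visible inhibition, and dividing the streak into segments would return the same three numbers.

Report the distances with the medium, indicator and incubation conditions, and confirm the order on replicate plates as usual. The ranking describes inhibition on this agar, since zone length depends on production and diffusion as well as potency.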